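To quantify cargo in virus-like particles, people give it a tag that completes a luminous enzyme. My reading warns that particles without any tag can also glow, possibly through weak activation by their structural proteins. Subtracting plain medium leaves that glow counted as cargo.

Another method tests gene-activating domains in malaria parasites by fusing them to TetR, which grips DNA. TetR alone can drive expression, by an unknown route, so detaching the whole fusion exaggerates the domain's contribution. Each method needs a blank that keeps the carrier and lacks only the feature being tested.

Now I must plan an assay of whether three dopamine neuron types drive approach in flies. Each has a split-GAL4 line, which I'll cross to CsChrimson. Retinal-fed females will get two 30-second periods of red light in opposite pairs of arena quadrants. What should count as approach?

My tag, or domain, is the targeted activation. My carrier is an illuminated transgenic fly, and testing against zero assumes that it contributes nothing. Yet empty split-GAL4 flies can be attracted to red light, on limited evidence and for no established reason. I could report approach for three inert cell types, and swapping quadrants wouldn't prevent it.

My blank must be both empty hemidrivers crossed to the same effector stock, since empty conventional GAL4 can lack this attraction. I'll match rearing, retinal and lighting, interleave the groups, and correct for three comparisons. Approach means a preference index reliably above that control. A line reliably below it shows relative avoidance, even at exactly zero.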